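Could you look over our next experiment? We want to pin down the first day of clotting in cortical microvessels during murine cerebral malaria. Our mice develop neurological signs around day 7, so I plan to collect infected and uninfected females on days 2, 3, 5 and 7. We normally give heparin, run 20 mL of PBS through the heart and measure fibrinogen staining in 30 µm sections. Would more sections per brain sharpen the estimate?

Most people would cut more sections and take the first significant rise. Unfortunately, the earliest coagula move, stick briefly and dissolve, so your flush would probably remove them. You could be several days late, with nothing in your controls to alert you. The change that matters most is adding a readout without perfusion.

1. Schedule live imaging for both groups from day 2. Drop the heparin, since it inhibits what you want to detect.
2. At 48 and again at 24 hours before each session, inject green fluorescent fibrinogen intravenously (100 µL, 1.5 mg/mL). Outline the plasma with 4 mL/kg of 2% Evans blue intraperitoneally.
3. Prepare a thinned-skull window, keeping it cool with breaks and irrigation. Acquire two-photon stacks from four to six fields, plus movies lasting 15–45 minutes.
4. Look for bright clumps in the dim fibrinogen stream. Keep separate counts of passing coagula and fixed plugs, and note unlit segments with no flow, where unlabelled clots may sit.
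5. Finish by perfusing and staining these animals. If coagula in the movies have no counterpart on the slides, your histology is overlooking that phase.

If you cannot get microscope time, or need tissue below the superficial cortex, add unperfused mice on every collection day. Decapitate them deeply anaesthetised, quickly remove and bisect the brains, fix in cold 4% paraformaldehyde for roughly 24 hours, then cryoprotect. Fibrinogen antibodies will also label trapped plasma, so accept only distinct aggregates verified with a platelet or fibrin-specific marker. Base cutoffs on uninfected, unperfused brains that waited equally long for fixative, since blood clots after death. Pilot this alternative first.

Analyse by mouse, within each preparation, and give one date for detectable coagula and another for deposits surviving perfusion. Go earlier if day 2 is positive. The supporting evidence is sparse and largely qualitative, and turnover or low power might also explain quiet early sections, so keep step 5.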